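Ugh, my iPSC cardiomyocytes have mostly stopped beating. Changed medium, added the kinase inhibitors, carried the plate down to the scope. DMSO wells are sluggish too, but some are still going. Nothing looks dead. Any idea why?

Most likely they got cold. Beating is very temperature sensitive, and a medium change plus a trip to the scope can stall it. The sluggish DMSO wells point to handling, though the inhibitors may be adding to it.

Put the plate back at 37 °C and 5% CO2 for 30 to 60 minutes, then film it on a heated stage or immediately after taking it out.

- If everything recovers, it was cooling, CO2 loss (pinker medium is the clue) or the usual pause after feeding. Use warm, gassed medium and an insulated carrier next time.
- If only the DMSO wells recover, suspect the drugs, since many kinase inhibitors also block cardiac ion channels. LY294002 and Go6983, for example, may both affect the L-type calcium channels that beating depends on. Wash out a few wells, then try threefold dilutions and an unrelated inhibitor of the same target.
- If everything stays slow, check that you used the right medium and that DMSO is at or below 0.1%. Switching to RPMI can weaken contraction because it is low in calcium. Refeed with their usual medium and leave them overnight.

Next time, feed at least two hours ahead, record a baseline, and add drugs as a warm 10x solution in medium. Include an untouched well, and film controls first and last so that cooling on the stage doesn't masquerade as a drug effect.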